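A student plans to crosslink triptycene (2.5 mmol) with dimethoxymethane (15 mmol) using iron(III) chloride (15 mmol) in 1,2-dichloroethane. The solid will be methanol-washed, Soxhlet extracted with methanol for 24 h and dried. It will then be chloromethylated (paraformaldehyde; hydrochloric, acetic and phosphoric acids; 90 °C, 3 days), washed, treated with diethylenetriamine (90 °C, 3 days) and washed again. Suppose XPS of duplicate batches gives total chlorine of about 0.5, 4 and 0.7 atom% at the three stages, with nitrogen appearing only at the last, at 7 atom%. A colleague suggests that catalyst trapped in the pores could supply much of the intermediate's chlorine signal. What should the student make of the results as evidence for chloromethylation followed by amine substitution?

The telling number is the 0.5 atom% chlorine before chloromethylation. Total chlorine does not distinguish C–Cl from inorganic chloride, and polymers made with iron(III) chloride can retain some catalyst, so the colleague's suggestion is chemically reasonable. However, that first measurement was made after all the catalyst had been added and the solid extracted. It already includes any catalyst residue, along with chlorine from the dichloroethane.

To supply much of the intermediate's 4 atom%, the catalyst's contribution would have to grow severalfold. No more iron is added, and three days in hot hydrochloric acid followed by washing should leach iron salts out. Even if all the original chlorine were catalyst and all of it survived, it would account for only about an eighth of the signal. The rise of about 3.5 atom%, seen in duplicate batches, is what installing chloromethyl groups should produce.

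The last stage supports this reading. Chlorine falls by about 3.3 atom% while 7 atom% nitrogen appears and survives washing, giving roughly two nitrogens gained per chlorine lost. Diethylenetriamine has three nitrogens, so attachment at one site would give a ratio of three, and bridging two sites would give 1.5. The observed value fits a mixture of the two, although the comparison is rough because the added amine dilutes the other elements and XPS samples only the outer few nanometres. The remaining 0.7 atom% is close to the starting background, which suggests that most of the introduced chlorine in the sampled region has been displaced.

The student should take the results as good evidence for chloromethylation followed by largely complete amine substitution. Trapped catalyst is at most a minor contributor to the intermediate's chlorine.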